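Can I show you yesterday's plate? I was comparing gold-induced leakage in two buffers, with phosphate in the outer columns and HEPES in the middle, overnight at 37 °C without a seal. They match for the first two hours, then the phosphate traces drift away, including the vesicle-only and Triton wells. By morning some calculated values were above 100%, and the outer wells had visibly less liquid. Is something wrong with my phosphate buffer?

Your phosphate is probably fine, and this looks like evaporation. Outer wells dry fastest, which changes the dye concentration and liquid height, so even your controls drift. A shifting Triton reference can then give values above 100%. Because all the phosphate was on the outside, you can't separate buffer from position.

Next time, use an optical seal, fill the perimeter wells with water and alternate the buffers across the interior. Give each buffer its own vesicle-only and Triton wells, and normalise at each time point. Prewarm the plate and read from below if you can, since condensation on the seal disturbs top reads.

Yesterday's first two hours are probably usable if the controls are flat. I'd only remake the phosphate if it still drifts in sealed interior wells.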